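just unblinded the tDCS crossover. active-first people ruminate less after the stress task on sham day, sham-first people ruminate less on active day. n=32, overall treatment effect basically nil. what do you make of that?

That looks like a period effect: both groups ruminate less at their second session. Sham day is visit two for the active-first people, and active day is visit two for the sham-first people. The likeliest reason is habituation. A repeated stress task may induce almost no rumination, even weeks later, leaving tDCS little to blunt.

Plot the means by visit, with one line per sequence, and I'd expect two similar downward slopes. Then fit a mixed model with treatment, period and a random intercept for participant, adding pre-stress rumination if you have it. With 16 per sequence, the period effect already cancels out of the treatment estimate, so expect that to stay near zero. It does inflate the error in a simple paired test, though, so the adjusted confidence interval should be tighter.

To check habituation, see whether rumination itself rose at each visit, since heart rate and stress ratings can climb without it. Use both the resting baseline and any rating just before the task, because scores can fall in between and hide a rise. If visit two shows no rise against either, it says little about preventing rumination, and counterbalancing can't fix that. If rumination was already lower before the task, general familiarity with the lab or questionnaire may be contributing.

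Carryover is the less likely alternative, particularly after a single stimulation session and a washout of a week or so. Lasting benefit could explain the active-first group, but you would also need a real treatment effect to explain the sham-first group. That predicts an advantage for active at visit one, so compare the groups there, before any carryover or habituation. Treat it as a sensitivity check, because 16 per group will only detect a large effect, and a two-period crossover can't cleanly separate carryover from a treatment by period interaction.

I'd report no evidence of a tDCS effect, with its confidence interval, alongside the drop between visits, and label any unplanned analyses as post hoc. Your sample has about 80% power for a within-person effect of 0.5, so a small benefit remains possible, or a larger one if only visit one induced rumination. Next time, use parallel groups with one exposure if you can recruit enough people. A new speech topic and panel may not restore the response, so pilot both visits and measure rumination before committing to another crossover.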